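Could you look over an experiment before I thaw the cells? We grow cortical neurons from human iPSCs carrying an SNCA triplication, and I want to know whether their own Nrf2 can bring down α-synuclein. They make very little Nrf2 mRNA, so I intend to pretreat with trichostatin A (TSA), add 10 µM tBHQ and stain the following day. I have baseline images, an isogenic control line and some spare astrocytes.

Audition tBHQ against CDDO-TFEA first, and keep whichever stresses your neurons less for the same Nrf2 activation. In TSA-treated mouse cortical neurons, tBHQ can turn on Nrf2 targets without reducing α-synuclein, whereas nanomolar CDDO-TFEA does reduce it. Oxidative stress from tBHQ may offset the benefit. That explanation is unproven, and human cells need their own validation, but your design risks a false negative.

1. Give separate wells of astrocytes and astrocyte-free neurons 8 hours of tBHQ (1, 10, 50 µM), CDDO-TFEA (5, 50, 250 nM) or vehicle.
2. Pair doses by Srxn1 induction in the astrocytes, because neurons with little Nrf2 report activation poorly.
3. Within each pair, compare the stress transcript Jun in neurons, and count survivors at 24–48 hours. Take forward an active dose that leaves both at vehicle levels.
4. Treat with 1 µM TSA for 8 hours, then that dose for 24 hours, alongside each drug alone.

Verify that Nrf2, HMOX1 and NQO1 transcripts rise. Attribute any drop in α-synuclein to Nrf2 only if knocking out the gene abolishes it.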